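If you transplanted gut bacteria into antibiotic-treated mice, you'd naturally take a restored bacterial count to mean that the transplant had taken. But the count comes back even if you transplant nothing. A community delivered by feeding tube needs about a week to resemble the donor's.

Or suppose you were steering pancreatic organoids toward making digestive enzymes. Their duct markers drop whether you withdraw the inducing drugs on time or leave them on, yet leaving them on blunts enzyme expression. Nobody knows why. Neither measurement separates success from failure. Now let's visit a pond.

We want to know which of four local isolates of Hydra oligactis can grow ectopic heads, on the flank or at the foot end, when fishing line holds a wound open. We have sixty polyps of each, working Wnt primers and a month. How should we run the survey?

You could get an answer overnight by measuring the first response, but tissue that starts and stalls would score alongside tissue that finishes. Wnt expression would be our bacterial count or duct marker, and we'd risk calling too many isolates competent.

We have grounds for that suspicion. Among laboratory Hydra vulgaris, Basel, 105 and AEP all activate Wnt genes, yet AEP alone fails to make ectopic heads. For our species, we must find out.

So remove head and foot, impale crosswise for twelve hours, and count ectopic tentacles on day four, looking again later in case these animals are slower. Run Basel as your positive control. For the foot end, thread lengthwise for twelve hours and compare animals with and without a further amputation of the oral half. Basel needs that cut, probably because the regenerating oral end is inhibitory, so try it before you score any isolate as negative.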